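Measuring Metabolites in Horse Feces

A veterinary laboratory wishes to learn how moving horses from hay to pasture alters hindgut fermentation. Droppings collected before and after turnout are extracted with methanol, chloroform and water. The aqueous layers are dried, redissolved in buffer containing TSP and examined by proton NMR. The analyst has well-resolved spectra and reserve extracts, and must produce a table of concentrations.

An integral measures everything within its limits. Fecal extracts can retain broad signal, probably from macromolecules, even when all the metabolite lines are sharp. A peak of area 4 standing on background of area 1 reads 25% high. Because background varies among samples, it can imitate a dietary effect. Straight-line baselines, longer relaxation delays and normalization do not eliminate it.

1. Overlay the phased spectra on a common scale and expand 1–5 ppm. Look for baselines that splay apart, and compare the heights between peaks across diets. Flat, uniform baselines require no treatment.
2. Rinse 3 kDa filters ten times to remove glycerol. Spin the aqueous extracts at 14,000 × g for 30 minutes at 4 °C and record new spectra. Filter every sample if possible, and skip to step 6. Failing that, filter matched aliquots from each diet as references.
3. Choose a search width W, initially 175 Hz, and calculate n = W/(Hz per point). At 0.25 Hz per point, n is 700.
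4. Transform each unfiltered spectrum y into z(i) = y(i) − min[y(i−n), …, y(i+n)]. Check that the first sixteenth of z holds no signals, and subtract its mean from all points.
5. Repeat at several widths. Short searches cut into peaks, while long ones leave background. The starting value suits rat feces at 700 MHz and may not suit horses, so use the width that best matches the references for both diets.
6. Omit the water region, which subtraction broadens, and quantify again.
7. Verify that the baselines converge, and estimate the bias from the change in integrals. Accept dietary effects that appear in filtrates and, where subtraction was used, survive nearby widths.

Keep to one preparation within a comparison. Subtraction cannot recover extraction losses or repair protein-broadened TSP, and CPMG acquisition is a poor substitute because it attenuates metabolites unequally. The limited evidence supports more consistent baselines rather than proven accuracy, so establish critical concentrations by standard addition.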